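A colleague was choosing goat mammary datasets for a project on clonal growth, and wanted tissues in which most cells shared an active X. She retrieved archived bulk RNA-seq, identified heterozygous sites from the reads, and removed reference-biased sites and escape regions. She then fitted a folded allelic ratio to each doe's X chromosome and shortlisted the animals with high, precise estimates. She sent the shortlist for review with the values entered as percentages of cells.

These values so far show only X-linked allelic imbalance. Archived samples can be uneven on autosomes too, possibly from mixed material, and such samples could top this shortlist despite careful filtering and precise fits. For each doe, she should repeat her calling, filtering and fitting, unchanged, on the two autosomes nearest the X in size. A folded estimate of at least 0.60 on either removes that animal. Because this threshold is empirical, she should verify that typical samples fall between 0.50 and 0.60. Only the remaining X values can be read as approximate cell fractions.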